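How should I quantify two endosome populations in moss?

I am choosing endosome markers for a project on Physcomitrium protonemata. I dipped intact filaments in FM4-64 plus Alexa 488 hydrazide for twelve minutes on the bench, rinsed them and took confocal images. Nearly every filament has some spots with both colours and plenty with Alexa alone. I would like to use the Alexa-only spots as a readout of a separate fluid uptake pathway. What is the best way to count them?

Best answer: Counting those spots now could give you a pathway that your staining created. Cell walls probably hold dyes back according to size and charge, and a vesicle that buds before the second dye is plentiful will look single-coloured.

Pause endocytosis while both dyes soak in. Chill the filaments for ten minutes, then keep them on ice for 45 minutes in 2 mM Alexa 488 hydrazide mixed with 10 µM FM4-64. Both must be present throughout, because a dye added at warming still has the wall to cross. Rinse in ice-cold medium for ten minutes, verify that no cytoplasmic spots have formed, and give them about 40 minutes at room temperature. Score each cell as two-colour spots divided by all Alexa spots, alongside bench-loaded filaments given an equal chase.

These are Chara conditions, so establish the loading time for moss and make sure it recovers from chilling. If your second population mostly vanishes, it was probably a staining or detection effect. If it survives, load longer until overlap levels off and check red-channel sensitivity before calling it a pathway.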